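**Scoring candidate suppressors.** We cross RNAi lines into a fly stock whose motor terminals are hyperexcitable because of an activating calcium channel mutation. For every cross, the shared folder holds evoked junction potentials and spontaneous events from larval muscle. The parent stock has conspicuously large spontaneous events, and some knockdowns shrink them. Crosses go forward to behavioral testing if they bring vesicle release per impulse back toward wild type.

The changing spontaneous amplitudes are the warning. If those events are multivesicular, shrinking them raises apparent quantal content and can hide a suppressor.

1. Don't calibrate with TTX or calcium-free minis, because these can remain enlarged.
2. Titrate calcium for every cross to about 80% evoked failures, so that most successes are single vesicles.
3. Take the first nonzero evoked amplitude peak, since later peaks contain multiples.
4. Confirm that it persists at lower calcium, because the multivesicular interpretation is unproven.
5. Rank crosses by summation-corrected working response divided by that peak.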